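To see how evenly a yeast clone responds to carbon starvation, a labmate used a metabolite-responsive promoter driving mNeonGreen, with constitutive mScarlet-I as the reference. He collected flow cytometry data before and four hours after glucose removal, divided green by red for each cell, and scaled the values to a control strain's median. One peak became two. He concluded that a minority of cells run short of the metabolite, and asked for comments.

These data cannot yet support that conclusion. Without glucose, some cells in a clone become strongly acidic while the others stay nearer normal. Although the two proteins have similar listed pKa values, in yeast mNeonGreen is much the more acid-sensitive. Near pH 5, expect green/red to fall roughly threefold with no change in transcription, though that is only a calculated estimate. Scaling to a median moves both peaks together, and exchanging the colors would make acidic cells read falsely high.

Rebuild the sensor with mScarlet-I as its output, drop the fluorescent reference, and confirm that it still responds to a known stimulus. After removing doublets and budding cells, divide each cell's red height by its forward-scatter height (FSC-H), letting size approximate general expression.

Starve constitutive strains of each color too. Red should track FSC-H and give one normalized peak. If constitutive green splits, the original split is no evidence about the metabolite. Finally, add pHluorin2 to the red sensor strain and compare acidic with less acidic cells, remembering that they also differ in growth.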